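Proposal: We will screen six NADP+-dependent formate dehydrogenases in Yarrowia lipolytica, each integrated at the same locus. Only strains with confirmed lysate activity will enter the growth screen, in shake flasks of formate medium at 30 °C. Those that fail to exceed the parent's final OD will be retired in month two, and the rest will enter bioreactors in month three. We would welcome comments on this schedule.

Review: The usual threat to such a timetable is inactive foreign protein, but your lysate requirement keeps that from confusing the screen. My concern is that an irreversible cut rests on one number, which each candidate could push in both directions. If the activity that helps also does harm, a screen can rank effective candidates alongside useless ones.

Your cells will already be making reactive oxygen species (ROS), because formate inhibits complex IV. A more reduced NADPH pool may add to them, possibly through electron leakage or weakened antioxidant defences. Month two could therefore eliminate good enzymes and leave nothing for the reactors. Other groups see ROS move in either direction when NADPH supply rises, so this needs measuring in your strains.

Please schedule a test before the cut, since an active enzyme can have its growth benefit cancelled by the oxidative stress it adds. Run the parent and every candidate, at least three clones each, with and without 10 mg/L butylated hydroxytoluene. Add it from a 1,000-fold acetone stock while vortexing, and give controls the same acetone. Allow time for repeated passages and carbon-free controls, as reserves can support about two doublings, and for ROS staining to see whether protection works.

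Advance any candidate that gains proportionally more from treatment than the parent does and also outgrows the treated parent. For those, set aside time before the reactor runs to add cytosolic superoxide dismutase or glutathione reductase, and to recheck growth and ROS.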